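A cell biologist would expect a fixed dose of peroxide in a fixed buffer to give a fixed response. However, cells previously grown in high glucose show almost none of the linked p53 protein complexes seen after low glucose, probably because glucose powers their removal.

Safety tests have the same weakness. Blood serum can kill a probiotic E. coli raised in rich broth, yet support its multiplication after minimal medium. That mechanism is unknown, but both results depend on earlier nourishment.

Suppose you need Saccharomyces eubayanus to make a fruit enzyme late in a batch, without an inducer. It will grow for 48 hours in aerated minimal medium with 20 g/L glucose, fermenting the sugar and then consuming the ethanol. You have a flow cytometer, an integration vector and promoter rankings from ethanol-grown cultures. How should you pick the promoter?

The rankings come from cells fed differently from those that must do the work. Nutritional states linger, so matching the final fuel may not match the behaviour. Like the broth-grown bacteria, the ranked yeast may be poor representatives, leading you to build a weak producer. Since the production medium is fixed, adapt the screen to it.

In baker's yeast, strength on ethanol does not predict strength after glucose exhaustion. ADH2 drops about thirtyfold in minimal-medium batches, whereas SSA1 and HXT7 rise, peaking near 48 and 24 hours. The evidence is limited, the cause is uncertain, and this species needs its own check.

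1. Integrate SSA1, HXT7 and ADH2 GFP reporters at one locus, treating SSA1 as the leading candidate.
2. Grow them in buffered production medium beside a GFP-free strain.
3. Measure fluorescence, glucose and ethanol early, every four hours around glucose exhaustion, and through to 48 hours.
4. Take the two with the best combination of low early and high late expression, and compare actual enzyme yields.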